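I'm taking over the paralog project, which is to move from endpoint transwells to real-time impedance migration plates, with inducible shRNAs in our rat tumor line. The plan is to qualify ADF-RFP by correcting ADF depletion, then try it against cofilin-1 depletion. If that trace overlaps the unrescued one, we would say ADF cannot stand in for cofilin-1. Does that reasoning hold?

It doesn't, and a finer time course won't help. Tagged ADF can fix its own loss in such cells yet miss a cofilin rescue that untagged ADF delivers. An overlapping trace would tell me only about ADF-RFP.

I need wells with shRNA-resistant, untagged ADF beside the fusion, plus control, unrescued and cofilin add-back wells, and an anti-ADF blot to compare amounts. I'll say ADF cannot stand in only if the untagged protein is well expressed, rescues its own depletion and still fails where cofilin succeeds. I'll clone it before booking the instrument.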